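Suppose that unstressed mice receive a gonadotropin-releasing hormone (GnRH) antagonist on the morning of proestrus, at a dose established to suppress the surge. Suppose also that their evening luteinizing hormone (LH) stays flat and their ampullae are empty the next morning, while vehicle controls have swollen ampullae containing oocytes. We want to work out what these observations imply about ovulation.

The oocytes in an oviduct equal those in the ampulla plus those elsewhere. An empty ampulla therefore means an empty oviduct only if the second term is zero.

After proestrous stress, that term is occasionally above zero despite flat LH, a finding from few mice that calls for opening the whole tube.

These mice are unstressed, however. The antagonist prevents the surge that triggers follicle rupture, and full searches of such mice find no oocytes. The second term drops out, so score ovulation as blocked.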